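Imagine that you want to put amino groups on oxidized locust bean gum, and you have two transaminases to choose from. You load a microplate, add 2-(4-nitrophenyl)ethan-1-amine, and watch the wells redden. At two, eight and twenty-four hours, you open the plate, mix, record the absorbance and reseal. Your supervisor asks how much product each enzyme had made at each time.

Concentrations calculated from those numbers would claim an accuracy you do not have. You measured an opaque suspension of red precipitate, and you cannot even say whether the answer is too high or too low.

So run it again, and this time seal the wells with optically clear adhesive film. Take a baseline, then shake the plate upside down at 37 °C and 600 rpm, with the liquid against the adhesive. The precipitate sticks there as a transparent coat. Whenever you want a reading, turn the plate upright and average nine positions per well at 440 nm, straight through the film. Then flip it back. Never change that film, because everything collected so far leaves with it, and later readings will be too low.

Treat 0.1–1.0 mM pyruvate standards identically and let them react to completion. Subtract your blank, subtract the calibration intercept, and divide by the slope. That gives product, up to 1.0 mM. Finally, gums can gel and hold color back, so read the rinsed film and the liquid separately once the run ends.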